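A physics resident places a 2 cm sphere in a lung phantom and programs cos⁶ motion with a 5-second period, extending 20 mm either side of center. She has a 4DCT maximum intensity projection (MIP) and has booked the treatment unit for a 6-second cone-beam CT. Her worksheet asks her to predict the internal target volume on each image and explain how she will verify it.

**1. What should she predict?**

Predict about 5 cc on the fast scan and nearly 17 cc on the MIP. The static volume is V = πd³/6 = 4.2 cc. The MIP approaches V + πd²A/2, where diameter d and amplitude A are both 2 cm. The fast contour stays near 1.2V.

**2. Why does scanning a whole breath miss so much?**

The sphere lingers at exhale. Other positions appear in few projection angles and become smears too faint to contour. The loss is abrupt: expect the full envelope up to 10 mm amplitude, but 40% or less from 15 mm. Subtracting a small inhale tail therefore overpredicts badly. These limits rest on one target size and scanner model, so she should measure intermediate amplitudes herself.

**3. How should she verify the result?**

She should threshold at −600 HU, remove artifacts in a fixed lung window and register on the phantom body. Dice overlap with the MIP around 0.3–0.5 suggests collapse. A 60-second scan should restore nearly the whole envelope.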